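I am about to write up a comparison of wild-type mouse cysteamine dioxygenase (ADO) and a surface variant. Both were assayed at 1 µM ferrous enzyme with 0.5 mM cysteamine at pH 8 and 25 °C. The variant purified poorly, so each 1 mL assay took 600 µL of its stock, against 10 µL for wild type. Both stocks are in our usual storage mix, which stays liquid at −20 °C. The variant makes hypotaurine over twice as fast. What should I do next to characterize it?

First find out what keeps that mix liquid. If it is 50% glycerol, your variant ran in 30% and your wild type in 0.5%, which could explain the whole difference. Traces do little, but concentrated glycerol activates mouse ADO, reaching about sevenfold in kcat/KM at 55%. It seems to promote productive bidentate binding of cysteamine to the ferrous iron. Equal enzyme concentrations therefore do not ensure a fair comparison.

1. Exchange both proteins into 20 mM HEPES and 50 mM NaCl at pH 8, concentrate the variant, and remeasure ferrous content.
2. Assay both at 0, 40 and 55% glycerol, using 0, 500 or 688 µL of 80% stock per milliliter with buffer and salt held constant. Support for the effect is slim, and this series checks it directly.
3. Avoid substituting sucrose, PEG-200 or BSA as stabilizers, since they inhibit.
4. Mix thoroughly, aerate gently and start with fresh cysteamine. Measure initial hypotaurine formation against enzyme-free controls and glycerol-matched standards.

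Credit the mutation only with differences that persist at equal glycerol.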